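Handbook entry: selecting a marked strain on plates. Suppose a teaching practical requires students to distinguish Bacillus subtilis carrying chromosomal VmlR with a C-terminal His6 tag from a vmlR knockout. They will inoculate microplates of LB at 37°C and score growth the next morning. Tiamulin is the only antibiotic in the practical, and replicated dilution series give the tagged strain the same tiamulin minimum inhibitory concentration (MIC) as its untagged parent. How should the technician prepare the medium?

Rejecting this strain as impaired would be a hasty mistake. Its tag does cut retapamulin resistance about eightfold, which matters when a tiamulin result is extended to related drugs.

1. Accept the existing comparison, because it covers the only drug students will use and matches the parent.
2. Choose a tiamulin concentration above the knockout's MIC and below the tagged strain's, so that only the tagged strain grows.
3. Include drug-free wells, because a failed inoculum also looks sensitive.

Run the practical with the tagged strain as planned.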